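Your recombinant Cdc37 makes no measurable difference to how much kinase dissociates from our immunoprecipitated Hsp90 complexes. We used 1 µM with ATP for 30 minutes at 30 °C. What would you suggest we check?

I would first check whether release is the right thing to expect. Cdc37 mainly recruits kinases to Hsp90 and stabilises that complex, so active protein may leave dissociation unchanged or even slow it. Your immunoprecipitates probably also contain endogenous Cdc37, which could already occupy the relevant sites. Blot the washed beads for it, and for the recombinant protein after incubation, distinguishing the two by tag or size.

Next, check whether the assay could reveal a change. A single 30 minute point will miss a rate difference if both reactions have finished. Sample at 0, 2, 5, 10 and 30 minutes with buffer, ATP, and ATP plus Cdc37, measuring kinase in both beads and supernatant. If ATP alone releases most of it, use earlier points or drop to 20 to 25 °C. If nothing comes off, wash out any molybdate, which stabilises these complexes, and use fresh ATP at 2 to 5 mM with magnesium in slight excess. Include a control IgG precipitation, because aggregated kinase stuck to beads will not respond to anything.

The Cdc37 itself is the next consideration. Phosphorylation of Ser13 by CK2 is important for its function with kinase clients, and protein expressed in bacteria lacks it. If that applies to your batch, pretreat it with CK2 and ATP, confirm with a phospho-Ser13 antibody, and include a control with CK2 alone. Titrate from about 0.3 to 10 µM with matched storage buffer, since 1 µM may be too low to compete with protein already bound. A pulldown with purified Hsp90 or a known client kinase will test its binding independently.

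I would do the time course and Cdc37 blot first, as they share samples. If ATP-dependent release works and binding-competent, phosphorylated Cdc37 still changes nothing, it probably is not limiting in these complexes. In that case, measure kinase loading onto Hsp90 instead, or try PP5, which dephosphorylates Cdc37 within the complex, if your aim is to promote release.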